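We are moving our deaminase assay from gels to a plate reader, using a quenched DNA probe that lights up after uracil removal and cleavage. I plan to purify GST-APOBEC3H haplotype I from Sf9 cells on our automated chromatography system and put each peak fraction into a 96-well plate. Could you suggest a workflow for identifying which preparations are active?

Use loose glutathione resin and skip elution. This fusion can lose all detectable activity on leaving the beads, so dark wells from column fractions would not show that the enzyme is inactive.

Wash the loaded resin, add probe immediately, and keep it suspended at 37°C for about two hours. Pellet the beads, treat the supernatant with uracil DNA glycosylase, cleave it and read the plate. Process E56A catalytic mutant beads alongside.

Evidence for the loss is limited, so compare beads and fractions from one batch at equal protein amounts before automating.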